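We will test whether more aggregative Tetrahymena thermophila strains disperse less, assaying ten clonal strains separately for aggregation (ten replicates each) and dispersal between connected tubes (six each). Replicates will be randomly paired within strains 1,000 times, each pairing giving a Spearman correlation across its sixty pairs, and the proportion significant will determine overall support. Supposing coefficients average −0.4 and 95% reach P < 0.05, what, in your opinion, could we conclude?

Each P value compares your coefficient with what sixty independent pairs would give if the traits were unrelated. Your data differ from that reference in another way, since they come in ten clusters, each sharing a genotype. Because the assays are separate and the pairing is arbitrary, there is no information about covariation within strains. All the evidence for a relationship comes from where the ten strains sit.

That mismatch is large enough to change the answer. With sixty independent pairs, a coefficient of about 0.25 in magnitude reaches two-sided significance, whereas ten strains need about 0.65. A correlation of −0.4 across ten strains has a P value of roughly 0.25. The more repeatable the strains are, the closer your analysis comes to counting the same ten points six times.

It might seem that 1,000 pairings would cancel this error, but they average out only the luck of pairing. The luck of which strains you chose is identical in every run. If those ten happen to fall along a negative trend, nearly every pairing will recover it, so 95% significance mostly says that the coefficient seldom becomes weaker than −0.25. Replicate noise does dilute the correlation, so the strain means could correlate more strongly than −0.4 and might even be significant, but you would have to calculate that.

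You could conclude that the more aggregative of these ten strains tended to disperse less, but the result would not establish a general association or a trade-off. I would calculate one mean per strain for each trait, plot the ten points, and test their Spearman correlation by permuting whole strain labels. Report it with an interval, which will be wide. If the true correlation is near −0.4, you would need roughly fifty strains for 80% power, so further effort is best spent adding strains.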